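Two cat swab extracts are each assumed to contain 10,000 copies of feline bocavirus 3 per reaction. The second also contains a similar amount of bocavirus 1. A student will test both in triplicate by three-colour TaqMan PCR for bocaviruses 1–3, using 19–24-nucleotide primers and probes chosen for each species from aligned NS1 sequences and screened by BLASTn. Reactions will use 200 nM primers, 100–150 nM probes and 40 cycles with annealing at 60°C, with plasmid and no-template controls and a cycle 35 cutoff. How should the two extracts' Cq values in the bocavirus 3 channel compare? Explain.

Let's draw two tubes, each with 10,000 copies of bocavirus 3, and add bocavirus 1 to the second. Cq depends on starting copies, amplification efficiency and the threshold, so we need to ask whether the extra virus can add signal to the bocavirus 3 channel or slow its reaction.

We might first worry that the bocavirus 3 reagents recognise their relative, since NS1 is fairly conserved. To produce false signal, however, the probe must bind and be cleaved on a product amplified from the wrong virus. These oligonucleotides were chosen by species from alignments and screened by BLASTn, and a few mismatches in 19–24 bases substantially weaken binding at 60°C. We can also put a ceiling on the effect. Even if bocavirus 1 were detected perfectly, we would only double the template and gain one cycle. At 1% cross-detection we would gain about 0.01 cycle. Unrelated cat viruses are less plausible still, and a bocavirus 1 plasmid run alone would reveal either cross-reaction or dye bleed-through.

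Next we can consider competition for polymerase and nucleotides. That matters when one target greatly outnumbers another and reaches plateau before the rarer one is detected. Here they start level and have their own primers, so both should cross threshold while reagents remain plentiful. We might see a slightly lower final fluorescence in the mixed tube, but Cq has been set by then.

So we expect essentially the same bocavirus 3 Cq in both extracts, within roughly half a cycle. As a rough estimate, 10,000 copies should appear in the mid-twenties, comfortably ahead of the cycle 35 cutoff. Only the second extract should also be positive in the bocavirus 1 channel, while the bocavirus 2 channel and the no-template controls should stay negative.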